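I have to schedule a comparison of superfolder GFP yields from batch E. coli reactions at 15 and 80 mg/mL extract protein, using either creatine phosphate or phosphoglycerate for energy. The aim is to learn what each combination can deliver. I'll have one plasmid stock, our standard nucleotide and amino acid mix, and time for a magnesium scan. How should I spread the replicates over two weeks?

Before counting tubes, I should ask what I'd be replicating. One supporting mix is meant to serve conditions that differ more than fivefold in active material. If the best composition differs between them, the condition nearest the original recipe gets a built-in advantage. Repetition would only make that bias look more convincing.

The original recipe here belongs to 15 mg/mL, and the part that doesn't carry over is the nucleoside triphosphates (NTPs). With creatine phosphate, the dense reaction could come out around 80% lower. I'd spend a fortnight putting tight error bars on an underestimate. The reason for the loss is unsettled, so I can't calculate a correction afterwards.

The first week must therefore go to NTPs, whose optimum moves upward with extract concentration. Two to three times the usual amount can restore much of the yield, but high levels inhibit dilute reactions, so each combination needs its own setting. With 1× defined as 1 mM each of ATP and GTP plus 0.67 mM each of CTP and UTP, I'll cross 1×, 2× and 3× with both extract levels and both energy sources, since their optima differ too. That makes twelve conditions, with room to extend toward 6× if yield is still rising. The magnesium scan comes next. In week two, I'll run all four tuned combinations together on four separate days, keeping dense 1× controls to confirm the improvement.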